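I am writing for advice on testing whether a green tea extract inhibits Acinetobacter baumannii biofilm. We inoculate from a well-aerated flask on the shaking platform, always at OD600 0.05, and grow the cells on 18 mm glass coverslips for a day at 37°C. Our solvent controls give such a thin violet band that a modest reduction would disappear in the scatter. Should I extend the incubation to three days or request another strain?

Before trying either, let the starter grow without shaking. Static starters give much heavier one-day biofilms on glass, and bringing a shaken culture to the same OD does not make it equivalent. Quorum-sensing signals that accumulate in still cultures probably prepare cells to attach, although that explanation has not been tested directly.

On the first day, inoculate at least three independent pairs of tubes containing low-salt LB. Keep one of each pair still and shake the other, both at 37°C for about 24 hours.

On the second day, mix, measure OD600, and dilute promptly. The starter volume is 0.05 × final volume ÷ measured OD. Incubate vertical coverslips in 3 mL per well for another 24 hours.

On the third day, stain as usual and divide the static signal by the shaken signal after subtracting blanks. Expect an increase, but rely on your own ratio for its size. If the scatter is small beside the inhibition you hope to detect, proceed using static starters for both extract and solvent wells.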